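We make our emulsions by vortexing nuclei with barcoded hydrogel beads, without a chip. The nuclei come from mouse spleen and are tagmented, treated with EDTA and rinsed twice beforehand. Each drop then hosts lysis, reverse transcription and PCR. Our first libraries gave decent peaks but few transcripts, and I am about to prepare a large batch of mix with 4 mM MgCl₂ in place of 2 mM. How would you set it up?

Both of your libraries come from a drop holding one lysed nucleus and whatever clung to it, however that drop was formed. EDTA halts Tn5 by taking away magnesium, and rinsing can leave enzyme and adapters behind. The likely result in a richer mix is fresh cutting of exposed DNA, plus adapter-primed background. Changing magnesium alone should thus gain transcripts while reducing the ATAC fraction of reads in peaks (FRiP).

Go to 4 mM, but before vortexing include a Tn5 decoy, meaning duplex DNA your primers cannot amplify, at 1 µM. Also include an adapter-complementary oligonucleotide with a blocked 3′ end at 0.5 µM. These are concentrations in the drop, so count the bead volume.

Hold off on the large batch, since these doses may need adjusting for your primers and Tn5 load. From one spleen, run a 2 mM reference and four 4 mM tubes: unsupplemented, decoy, blocker and both. Subsample to common depth. Scale up when FRiP is close to the reference, the extra UMIs remain and barcoding is unimpaired.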